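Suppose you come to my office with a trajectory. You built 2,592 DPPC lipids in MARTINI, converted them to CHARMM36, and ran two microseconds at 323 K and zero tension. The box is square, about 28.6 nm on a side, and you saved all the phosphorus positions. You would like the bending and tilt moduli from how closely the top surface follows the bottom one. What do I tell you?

The change of force field makes me do one quick calculation. Two leaflets ripple in step only up to a certain wavevector, qd. That is around 1.1 inverse nanometers in MARTINI but 0.82 in CHARMM36, so a box that was just adequate before conversion can run out of usable modes afterward.

But look at your width. Two pi over 28.6 is 0.22, and the next magnitudes are 0.31, 0.44, 0.49, 0.62, 0.66 and 0.70. We cut off at nine-tenths of qd, or 0.74. You have seven points for three unknowns, so I tell you to get on with the analysis.

Fourier transform each surface, multiply one amplitude by the complex conjugate of the other, and average the real part. Call that C, and call the width L. Then fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], adjusting the bending modulus κ, the tilt modulus κθ and qd together. For error bars, compare equal-length wavevectors and shift the fitting range, just as you normally would.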